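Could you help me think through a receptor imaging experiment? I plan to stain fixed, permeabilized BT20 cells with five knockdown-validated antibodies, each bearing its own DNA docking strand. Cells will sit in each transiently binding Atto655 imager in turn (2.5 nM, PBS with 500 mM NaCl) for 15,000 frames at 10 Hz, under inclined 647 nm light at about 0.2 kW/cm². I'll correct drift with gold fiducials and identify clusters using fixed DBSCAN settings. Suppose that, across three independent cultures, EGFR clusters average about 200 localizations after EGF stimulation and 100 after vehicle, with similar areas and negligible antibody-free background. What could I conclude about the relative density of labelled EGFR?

With transiently binding imagers, the number of localizations is proportional to the number of accessible docking strands, provided that imager concentration, binding kinetics, acquisition time and detection efficiency are matched. Applying the same protocol to both conditions should make those factors cancel in the ratio.

Bleaching deserves consideration because each round involves 25 minutes of illumination. However, each dye binds only briefly and is replaced from a large reservoir, so bleaching one does not remove the site from the count. Docking strands can suffer photodamage, but this should be modest at 0.2 kW/cm², and equal fractional losses would preserve the ratio. To create the whole difference, vehicle sites would have to yield half as many detections as stimulated sites under identical illumination, which is implausible.

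Crowding could also distort counts if two imagers often bound within one diffraction-limited spot. Yet 200 localizations in 15,000 frames means that a cluster is detected in only about 1.3% of frames. Simultaneous binding within it will be rare and would slightly shrink the difference. Fixed DBSCAN settings may miss sparse clusters or shift their boundaries, but the substantial counts, similar areas and low background argue against either effect producing a doubling.

The supported conclusion is that detected clusters contain roughly twice the density of labelled, accessible EGFR after EGF stimulation, since twice the signal occupies about the same projected area. This is a relative density within clusters, and it does not by itself give absolute receptor numbers or imply that total cellular EGFR has doubled.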